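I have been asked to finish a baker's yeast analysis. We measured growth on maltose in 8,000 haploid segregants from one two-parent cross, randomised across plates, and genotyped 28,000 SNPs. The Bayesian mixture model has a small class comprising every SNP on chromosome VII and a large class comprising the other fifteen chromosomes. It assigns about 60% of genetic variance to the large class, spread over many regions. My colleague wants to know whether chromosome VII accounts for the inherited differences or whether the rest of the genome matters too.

A small class beside a huge one makes me ask whether the huge one could be borrowing its signal. That happens when causal variants in the small class have correlated substitutes across the class boundary, as with genes and their flanking SNPs. Then I would need simulations on our genotypes to interpret the split.

Here the small class is an entire chromosome. Every linked neighbour of a chromosome VII variant is in that same class. The other chromosomes assort independently in this single cross, and chance correlations among 8,000 segregants are tiny. They cannot borrow enough to explain 60% of the genetic variance, so I can use the ordinary analysis.

First, I'll run several independent chains and confirm that they agree on the variances and on the counts by class and component.

Second, for each posterior draw I'll multiply genotypes by effects to obtain each segregant's genetic value from each class. The variance of the outside values divided by the variance of the total values gives the outside share. I'll report its mean and 95% credible interval.

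Third, I'll divide each class's non-zero count by its number of SNPs and take the ratio to describe enrichment. I'll label these as fitted effects, since they are not a census of causal mutations.

Fourth, I'll sum inclusion probabilities across windows of linked markers and list the well-supported regions. Linkage still blurs which SNP matters within a region, but that uncertainty stays on its own chromosome.

Finally, I'll check prediction in held-out segregants against a fit without classes, to see whether singling out chromosome VII is useful.

Provided the chains agree and the interval is reasonably narrow, my answer is that the rest of the genome does matter, contributing about three fifths of the fitted genetic variance in this cross.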